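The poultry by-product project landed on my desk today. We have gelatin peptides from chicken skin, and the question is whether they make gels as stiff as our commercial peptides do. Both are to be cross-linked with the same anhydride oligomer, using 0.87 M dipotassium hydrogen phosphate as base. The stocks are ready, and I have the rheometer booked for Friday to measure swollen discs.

I could easily blame the chicken peptides for a mixing fault. Phosphate this concentrated can turn peptide solution milky, and cross-linking before that solid disappears produces a weak, patchy network. A quick all-in-one vortex allows exactly that, and finishing with phosphate probably would too.

For each source, my first tube will hold only four parts peptide and one part phosphate. It gets at least half a minute of thorough mixing, longer if any haze lingers. Only a clear tube receives its equal volume of oligomer. I can't assume the chicken material redissolves, so I'll try that before Friday.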